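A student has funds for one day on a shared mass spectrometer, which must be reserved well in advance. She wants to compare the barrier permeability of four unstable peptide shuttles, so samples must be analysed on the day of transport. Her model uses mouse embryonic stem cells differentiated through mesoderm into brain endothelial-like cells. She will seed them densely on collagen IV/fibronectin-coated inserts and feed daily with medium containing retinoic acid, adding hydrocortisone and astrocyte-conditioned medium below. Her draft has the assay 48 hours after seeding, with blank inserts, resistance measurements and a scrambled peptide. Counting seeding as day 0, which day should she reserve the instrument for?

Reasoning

The booking has to coincide with a tight barrier, so I first want to know why 48 hours should be right. That timing is familiar from human pluripotent cell protocols using retinoic acid, where resistance often peaks about two days after replating. Those cells frequently have a strongly epithelial character, though, and their schedule needn't carry over to mouse cells taken through mesoderm.

Could hers be ready as early, or earlier? Mouse cells generally differentiate faster, and dense seeding on collagen IV and fibronectin should give quick coverage. But covering the insert is only the first step, and endothelial junctions usually need further time to organise. Hydrocortisone and astrocyte-derived factors act largely through changes in gene expression, and endothelial cultures given them commonly tighten over several days. Daily feeding with continued retinoic acid also makes an early collapse from exhausted medium less likely. On balance, I expect her barrier to be still tightening on day 2, although waiting a week or more would increase the risk of overgrowth or loss of phenotype.

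Would her controls rescue an early run? Blank inserts, resistance readings and the scrambled peptide would reveal a leaky layer, but they couldn't recover differences between shuttles that were swamped by passage between cells. With unstable samples and one instrument day, she would learn of the problem too late.

The useful precaution costs no spectrometer time. She should follow resistance daily for a week on a pilot batch under the exact feeding conditions, then shift her seeding date so that the plateau lands on the reserved date. That matters because I'm only moderately confident that 48 hours is too early, and less sure of the precise optimum, which I'm inferring from general endothelial behaviour.

I would reserve day 5 after seeding and run both transport and analysis that day.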